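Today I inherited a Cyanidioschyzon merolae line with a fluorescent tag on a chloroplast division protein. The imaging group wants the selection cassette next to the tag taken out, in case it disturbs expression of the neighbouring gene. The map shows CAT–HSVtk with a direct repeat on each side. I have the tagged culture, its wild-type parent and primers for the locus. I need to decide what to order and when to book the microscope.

The repeats will recombine in only a few cells, so everything depends on killing the rest. My reflex would be to order ganciclovir. Yet that drug works in Galdieria and hardly inhibits CAT–HSVtk Cyanidiococcus, so I cannot assume that it transfers between these genera.

I will order 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk activates to block thymidylate synthase. In Cyanidiococcus, 10 µg/mL kills most carriers in seven days and leaves wild type alive. The strategy also works in C. merolae, but I must confirm the dose myself.

That means growing both parent and tagged line at 0, 2.5, 5, 10, 20 and 40 µg/mL in acidic medium lacking chloramphenicol. After a week, I will choose a concentration at which the parent lives and the tagged line mostly dies. If I see only slower growth throughout, I will try another HSVtk substrate.

I will pencil in regrowth for around day 21. Microscope time can wait until I have cloned the survivors, verified loss with flanking and internal primers, and shown that they are chloramphenicol-sensitive.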